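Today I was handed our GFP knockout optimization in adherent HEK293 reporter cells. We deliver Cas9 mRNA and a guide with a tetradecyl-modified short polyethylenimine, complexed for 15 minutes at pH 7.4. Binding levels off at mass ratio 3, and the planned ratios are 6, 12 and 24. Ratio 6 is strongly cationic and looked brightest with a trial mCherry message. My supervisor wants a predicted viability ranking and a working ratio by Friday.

I could rank survival as 6, then 12, then 24, but ratio 6 might really come last. An amphiphilic polymer can leave particles aggregated at twice the binding threshold, however good their encapsulation and charge look. The bright mCherry would fit that too. Settling speed scales with diameter squared, so a micron particle falls about sixteen times faster than an equally dense 250 nm one, probably delivering more RNA and more damage.

Before predicting anything, I will run light scattering on each ratio at 15 minutes and after dilution into medium. Any micron-sized mixture gets a twin made at pH 5.4 with the same polymer and RNA doses. I will compare their sizes and viabilities, including buffer-only and polymer-only wells. A smaller, gentler twin would implicate aggregation. I need that check because support for this explanation is limited, and even then pH could have other effects.

Finally, I will measure editing among the dispersed, tolerated mixtures, since severalfold more reporter may buy little extra editing. If 6 aggregates, I will try 12 before switching buffers, as acidic mixing can lower editing.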